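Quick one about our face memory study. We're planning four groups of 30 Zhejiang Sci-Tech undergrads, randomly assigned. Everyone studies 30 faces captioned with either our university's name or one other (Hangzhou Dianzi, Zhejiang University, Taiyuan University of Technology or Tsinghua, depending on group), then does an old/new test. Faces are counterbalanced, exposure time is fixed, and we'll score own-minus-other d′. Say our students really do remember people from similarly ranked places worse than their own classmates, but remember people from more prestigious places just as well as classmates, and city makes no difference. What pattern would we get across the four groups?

Your four comparison universities cross prestige with location. Hangzhou Dianzi is a local peer, Taiyuan University of Technology is a distant approximate peer, Zhejiang University is local and elite, and Tsinghua is distant and elite. Since faces are counterbalanced and exposure is fixed, each group's difference score should reflect how students respond to the captions.

That depends on the names conveying what you intend, because students who couldn't place them would blur the contrasts. For three of them, this is very unlikely. Your participants recently chose among universities through a strongly ranked admissions system, Tsinghua and Zhejiang University are famous, and Hangzhou Dianzi is a neighbour. Taiyuan is probably less familiar, and its Project 211 status could make some students rate it a little higher. However, many would have to regard it as clearly superior to erase that group's effect, and it is far closer to your university's standing than to Tsinghua's. Its name also gives away its location. A brief prestige rating after the memory test would document this.

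On your assumptions, you should get positive own-minus-other d′ of similar size in the Hangzhou Dianzi and Taiyuan groups, and scores near zero in the Zhejiang University and Tsinghua groups. The elite groups should show no reversal, since you are supposing equal memory for those faces. In a two-by-two analysis of the difference scores, that is a main effect of prestige, with no city effect and no interaction. The most direct test compares the 60 students in the peer groups with the 60 in the elite groups.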